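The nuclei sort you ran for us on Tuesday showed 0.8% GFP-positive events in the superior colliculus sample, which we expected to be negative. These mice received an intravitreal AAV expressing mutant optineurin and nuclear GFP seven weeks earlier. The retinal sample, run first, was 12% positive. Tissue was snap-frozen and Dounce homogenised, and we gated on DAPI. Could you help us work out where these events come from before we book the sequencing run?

The most likely source is carryover from the retinal sample, because it ran first and was strongly positive. This could happen in the sorter or through a shared Dounce. Retinal axons do reach the colliculus, but their nuclei stay in the eye, so we wouldn't normally expect labelled nuclei there.

Start with Tuesday's files and plot GFP against time. Positives concentrated early in the run indicate sorter carryover, while a steady rate means they were already in the tube. Also plot GFP against a neighbouring empty channel. Events along the diagonal are autofluorescent, and tighter singlet and debris gates should help remove them.

The other possibility is GFP from retinal terminals sticking to collicular nuclei during homogenisation, since freezing releases soluble protein. This usually gives a dim shoulder, whereas contaminating retinal nuclei should be as bright as your retinal positives. A sucrose or iodixanol cushion and extra washes should reduce it.

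Before booking sequencing, we suggest a short repeat with separate homogenisers. We would run a buffer blank, uninjected colliculus to set the gate, your colliculus sample and finally retina, and sort some positives onto a slide for inspection.

If bright, intact nuclei persist, check collicular sections. GFP-positive nuclei mainly opposite the injected eye would support real vector transfer, which is most plausible with AAV1 or high titres. If mutant optineurin is killing ganglion cells, their degenerating terminals might also release vector, which a GFP-only control would miss. That route is unproven, so check ganglion cell survival and look for transgene RNA in the labelled collicular cells.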